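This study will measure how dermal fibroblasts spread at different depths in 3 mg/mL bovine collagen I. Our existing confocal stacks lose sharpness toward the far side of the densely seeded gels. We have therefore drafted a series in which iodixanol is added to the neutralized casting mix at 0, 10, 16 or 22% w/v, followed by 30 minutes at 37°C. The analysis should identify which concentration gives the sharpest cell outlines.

Ranking these samples by clarity could select one that never gelled. Iodixanol reversibly inhibits collagen fibril assembly, and as little as 3% can keep the mix liquid. We will instead set every gel without it for 30–60 minutes at 37°C, then overlay isotonic iodixanol medium, exchange it two or three times and image in that bath after equilibration. Because its effect on existing fibrils is unmeasured, we will pilot the soak without cells and score sharpness only in gels that hold when tilted, both before and after imaging.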